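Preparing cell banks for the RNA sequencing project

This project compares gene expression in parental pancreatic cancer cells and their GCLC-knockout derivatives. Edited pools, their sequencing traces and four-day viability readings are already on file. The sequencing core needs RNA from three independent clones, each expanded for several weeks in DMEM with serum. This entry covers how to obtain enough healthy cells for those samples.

1. Clone and expand in freshly dissolved 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, because glutathione alone permits brief growth but scarcely any colonies.
2. Do not substitute vitamin E or glutathione ethyl ester. Death is mostly apoptotic, and the ester may not replenish glutathione. You could end up profiling dying or incompletely edited cells.
3. Give parental cells the same medium, so that supplements do not confound expression.
4. Before banking, confirm the knockout and check colony formation at days 10 and 17, because experience differs between labs.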